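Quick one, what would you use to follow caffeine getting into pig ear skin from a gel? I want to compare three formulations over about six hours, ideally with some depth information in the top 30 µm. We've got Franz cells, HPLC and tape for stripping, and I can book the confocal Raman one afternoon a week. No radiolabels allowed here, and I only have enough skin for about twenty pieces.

I'd use the Franz cells with HPLC, then tape strip each piece at six hours. That gives you both permeation and a depth profile, whereas Raman is harder to quantify and one afternoon a week won't cover the replicates.

Run six pieces per formulation, spreading each ear across all three, and keep two for a blank and a spiked recovery check. Use skin dermatomed to about 500 µm if possible, check its integrity by electrical resistance, and hold the surface at 32 °C over stirred, degassed PBS. Apply about 10 mg/cm² of gel to mimic use, and sample at 0.5, 1, 2, 3, 4 and 6 hours, replacing the volume. A C18 column with detection at 273 nm works well.

At the end, wipe off the gel and immediately take about 20 strips at constant pressure. Count the first two as surface residue and pool the rest in threes. Extract the tapes, wipes and remaining skin in methanol and water, aiming for 90 to 110% total recovery. Weighing tapes before and after gives approximate depth, with 0.1 mg/cm² being about 1 µm.

Stripping only covers the stratum corneum, roughly the top 10 to 20 µm. If you need the full 30 µm resolved, try Raman on offcuts at 785 nm with an immersion objective, following caffeine near 555 cm⁻¹.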